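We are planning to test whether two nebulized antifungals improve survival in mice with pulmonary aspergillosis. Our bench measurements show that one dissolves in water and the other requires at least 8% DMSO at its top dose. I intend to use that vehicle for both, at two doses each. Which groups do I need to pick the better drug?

Keep the soluble drug in water, and give each vehicle a concurrent infected sham. Sharing DMSO does not guarantee that its effect cancels, since it appears capable of abolishing high-dose protection from inhaled silver compounds. Antifungals need their own check, so add bridging arms of your soluble drug in 8% DMSO, prioritizing the high dose. Subtract the matching sham's survival from each arm, then estimate benefit in DMSO minus benefit in water at each dose, with confidence intervals. Unless these exclude a meaningful difference, you can identify only the better formulation.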